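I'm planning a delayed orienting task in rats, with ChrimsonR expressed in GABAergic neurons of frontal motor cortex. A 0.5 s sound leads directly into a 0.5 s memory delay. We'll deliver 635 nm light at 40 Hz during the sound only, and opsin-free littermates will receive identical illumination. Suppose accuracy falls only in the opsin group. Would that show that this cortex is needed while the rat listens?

Most people would ask about heating or visible light, but your littermates receive both, so neither alone could explain that result.

My concern is that you are dating a brain function by when a device is switched on. When a network is silenced through its own inhibitory cells, it can take much longer to recover than the kinetics of those cells' channels and synapses imply. The true window of silence then extends beyond the programmed one.

In your task the extension would fall in the delay. A region needed only for holding the memory would appear necessary for hearing the sound, and the littermates couldn't reveal this, since they have no induced inhibition to linger.

For rats, this is a suspicion. In mouse secondary motor cortex, driving GABAergic neurons through ChrimsonR at just 10 Hz, with 2 ms pulses at 2 mW, can silence completely, whereas faster trains can leave inhibition behind. The mechanism is unknown, and even the mouse superior colliculus differs, needing 20 Hz, so you can't simply borrow a number.

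Place an optrode in awake rats with matched expression time. Record 4 s of baseline, a 0.5 s train and several seconds afterwards, about 20 times each at 5, 10, 20 and 40 Hz. Run the task at the lowest rate that gives nearly complete suppression, provided recovery takes only a small part of the delay.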